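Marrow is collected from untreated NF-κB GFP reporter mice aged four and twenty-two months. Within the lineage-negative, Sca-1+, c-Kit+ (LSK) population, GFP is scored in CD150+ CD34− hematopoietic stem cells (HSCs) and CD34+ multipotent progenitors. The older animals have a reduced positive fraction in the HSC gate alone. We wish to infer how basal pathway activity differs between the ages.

The usual inference equates positive fraction with activity, ignoring how cells stop being counted. Let HSCs become detectably green at rate a, lose GFP at rate d, and leave the gate at excess rate e when activated. With few positives, balancing gain and loss gives a ≈ f(d + e), so the fraction is

f ≈ a / (d + e).

Weak chronic signaling may add nothing to a, while differentiation raises e. Thus f can shrink as signaling grows, and three measurements follow.

First and foremost, activity must be read independently. Assay fresh pooled LSK cells for Ser536-phosphorylated p65, and HSCs for Il6 mRNA, surface IL-6R and TLR4. These determine the direction of change.

Second, silencing could lower a. Verify induction by comparing LSK aliquots after eight hours in medium alone or with 200 ng/ml LPS and 1 µg/ml Pam3CSK4.

Third, higher e predicts poorer self-renewal. At each age, grow 500 HSCs of each GFP class in methylcellulose and replate 5,000 cells after twelve days. From secondary colony counts, calculate D = 1 − N(GFP+)/N(GFP−).

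Increased activity, retained induction and greater D with age favor exit. The model is illustrative, and only fate tracing could establish exit.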